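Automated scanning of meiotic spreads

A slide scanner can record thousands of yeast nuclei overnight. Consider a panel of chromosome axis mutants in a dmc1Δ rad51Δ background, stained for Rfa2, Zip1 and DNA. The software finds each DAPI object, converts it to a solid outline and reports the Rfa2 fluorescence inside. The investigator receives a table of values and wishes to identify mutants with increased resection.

A solid outline includes DAPI-poor gaps, where RPA can collect in large clumps. These grow more frequent as Red1 declines and also form without resection. Scanning more nuclei only makes the biased total more precise.

Include a rad50S counterpart of each mutant, which supplies unresected breaks. Gate on Zip1-positive nuclei sampled before spindle separation, and switch off hole filling and dilation for the chromatin mask. Set clump thresholds for large area and low DAPI on the controls, then lock them for the whole panel.

Retain all gated nuclei, at least 100 per strain, and export three quantities: the fraction bearing clumps, the clumps' share of background-subtracted spread intensity, and chromosomal signal outside clumps. The last equals summed intensity minus retained area times background per pixel.

This correction is unvalidated, so require near-baseline rad50S values and hits that withstand threshold changes. Establish tract length for each hit by hotspot Southern blot, taking the lane fraction above the parental band minus its time-zero value. Assay break levels separately.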